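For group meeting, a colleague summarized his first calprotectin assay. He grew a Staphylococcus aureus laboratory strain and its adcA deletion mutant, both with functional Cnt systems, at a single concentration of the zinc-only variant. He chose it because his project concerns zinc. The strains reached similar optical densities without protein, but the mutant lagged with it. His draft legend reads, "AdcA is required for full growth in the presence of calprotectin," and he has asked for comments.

An importer mutant's growth reflects how well its remaining uptake routes work among the metals left in the medium. This mutant relies on Cnt and staphylopine, which binds several metals besides zinc. Wild-type calprotectin sequesters manganese and ferrous iron, whereas the variant leaves them available, and they probably get in the way of that route. The lag may be real and still disappear entirely with wild-type protein. For now, the legend can claim only that AdcA matters when zinc is restricted and other metals remain accessible.

The essential revision is to repeat the assay with wild-type calprotectin. He should keep the medium constant, starting with 38% tryptic soy broth in buffer, about 2 mM calcium, and added zinc and manganese at 1 µM each. He should resist topping up the manganese, which could mimic the variant.

He also needs a range of concentrations, from one the parent ignores to one that inhibits it strongly. From blank-subtracted readings, he should divide each strain's treated density by its untreated density to get R, then plot 1 − R(mutant)/R(parent) against dose, with a separate curve for each protein.

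A defect with wild-type protein would justify his legend. If none appears, he should add a cnt mutant and a double mutant. Worse growth in the double than in either single would show that AdcA shares the job with Cnt.

Any remaining protein could help explain the first result. The two single-site variants have the same nominal zinc capacity at equal concentration, so a lag unique to the zinc-only one would implicate the unbound metals. He could then titrate manganese and iron individually, with zinc and protein unchanged, and see whether the gap grows.

His discussion should stay cautious. The pattern has little evidence across strains or doses, the responsible metal is unknown, and these metals may injure zinc-starved cells by other means.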